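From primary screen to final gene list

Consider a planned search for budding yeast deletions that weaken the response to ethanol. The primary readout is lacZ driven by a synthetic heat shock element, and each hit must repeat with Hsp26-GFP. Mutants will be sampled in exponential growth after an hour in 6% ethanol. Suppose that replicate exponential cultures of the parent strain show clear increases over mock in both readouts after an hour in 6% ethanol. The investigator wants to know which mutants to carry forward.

A list drawn hastily from lacZ alone could include deletions that merely disturb the production or assay of the enzyme. Confirmation with a different reporter helps to remove them, provided that the second reporter can see the response.

That condition sometimes fails. In strain BY4741, reporters that all respond strongly to heat can disagree on other stresses. Peroxide, for example, can induce synthetic lacZ in growing cells with little change in Hsp26-GFP, so insisting on both would discard the response. Laboratories have obtained differing results on this point, which is a reason to check the pair under the conditions of each screen.

Here the parent cultures supply that check. Both reporters detect ethanol in the same strain, at the dose, sampling time and growth phase chosen for the mutants. Each therefore has an induction that a deletion could weaken, and failure to confirm is informative.

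The investigator should keep the two-stage design, use a second stress to show that the reporters still work in each hit, and carry forward the deletions that reduce both ethanol responses.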